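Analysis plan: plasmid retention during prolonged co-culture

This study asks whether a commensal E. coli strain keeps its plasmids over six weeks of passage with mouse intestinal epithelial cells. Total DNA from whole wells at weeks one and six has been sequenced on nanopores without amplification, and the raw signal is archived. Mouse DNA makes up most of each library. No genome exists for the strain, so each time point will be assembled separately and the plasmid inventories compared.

Inventories will be built from reads that both fail to align to mouse and carry Dam methylation, which mammals lack. Subtraction alone leaves mouse repeats that can form circular contigs, and a false circle appearing only at week one would be scored as plasmid loss.

We will call 6-methyladenine, preserving MM and ML tags, and align to the most complete mouse genome, including mitochondria. Dam sites will be located directly in each read and classed as methylated above probability 0.8 or unmethylated below 0.2. Selection will initially require three classified sites, with half or more methylated. The final threshold will sit below the methylated peak while excluding nearly all mouse-aligned reads. Depth estimation, any subsampling and assembly will follow selection.

A plasmid will enter an inventory only if it is Dam-methylated and does not match mouse repeats. Because short or site-poor plasmids can be filtered out, declaring a loss will also require absence from the rejected reads and a negative PCR.

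The filter has had little validation, so we will report assemblies of all non-mouse reads and of equally sized random subsets alongside the selected ones.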